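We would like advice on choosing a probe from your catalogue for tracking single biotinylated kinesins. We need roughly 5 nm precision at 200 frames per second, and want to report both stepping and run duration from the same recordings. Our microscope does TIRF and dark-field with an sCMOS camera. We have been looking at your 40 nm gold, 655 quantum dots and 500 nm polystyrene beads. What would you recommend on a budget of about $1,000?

I'd choose the 40 nm gold, with a streptavidin coating, and image it in dark-field. It scatters enough light for about 5 nm precision in 5 ms frames with suitably bright illumination, and it neither bleaches nor blinks, so the same recording gives you steps and complete run durations.

The 655 quantum dots are better if you need multicolour fluorescence or your sample scatters heavily, but reaching 5 nm at this rate is difficult, and blinking breaks up runs. The 500 nm beads suit optical trapping, but their bulk and tethered motion can obscure steps, and they readily carry several motors.

For the first attempt:

- Use about 50 to 100 nm per pixel, crop the camera field, and check precision on gold stuck to the coverslip. Those particles also serve as drift markers. Expect somewhat more noise on a moving motor.
- Lower ATP to about 10 µM. At saturation, kinesin-1 steps roughly every 10 ms, which is only two frames, whereas lower ATP gives you well-resolved dwells. Run durations will lengthen too, so report them at the stated concentration.
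- Consider the label position. A tail label moves in 8 nm steps, which need averaging over several frames at this precision. A single labelled head moves about 16 nm and is easier to resolve.
- Titrate motor down until no more than about 10 to 20% of particles move, and check that run length stays constant on further dilution. After coupling, block spare sites with free biotin.
- Passivate with PEG or casein, and filter buffers, since dust is bright in dark-field.

I can't confirm current prices here, but one small vial of conjugate supplies many experiments and should leave room in your budget for coverslips and blocking reagents. Don't freeze it, as gold aggregates. Before collecting the full dataset, compare speed and run length with dye-labelled motor in TIRF to check that the gold isn't changing its behaviour. Report both run durations too, since a slowly diffusing probe may lengthen runs by letting a detached motor rebind within one frame. This should matter less for the gold than for the beads.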